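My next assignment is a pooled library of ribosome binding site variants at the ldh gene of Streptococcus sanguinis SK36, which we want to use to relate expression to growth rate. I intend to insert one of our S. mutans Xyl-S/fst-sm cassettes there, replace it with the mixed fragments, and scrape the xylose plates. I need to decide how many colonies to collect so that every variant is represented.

A colony on xylose counts towards my library only if it is edited, and how many unedited cells grow depends on the cassette, host and site. XylR(A7T) and XylR(A7S) both select strongly in S. mutans. At spxB they give about a thousandfold and fiftyfold in SK36, and A7S gives essentially nothing in S. gordonii DL1. Even A7T fails at galK in SK36. I could scrape crowded plates and collect very few variants.

So I will use A7T, the IFDC4 cassette, and sequence all of it once it is at ldh. Because this site is new, I will plate dilutions of several independent clones with and without 1% (wt/vol) xylose, next to the parent and a known working strain. I want normal growth without xylose and a drop of roughly a thousandfold or more. Failing that, I will rebuild independently, then change variant or selection method.

With a passing clone, I will run a pilot replacement and genotype a sample. I will then divide the number of edited colonies I need by the edited fraction and collect that many.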